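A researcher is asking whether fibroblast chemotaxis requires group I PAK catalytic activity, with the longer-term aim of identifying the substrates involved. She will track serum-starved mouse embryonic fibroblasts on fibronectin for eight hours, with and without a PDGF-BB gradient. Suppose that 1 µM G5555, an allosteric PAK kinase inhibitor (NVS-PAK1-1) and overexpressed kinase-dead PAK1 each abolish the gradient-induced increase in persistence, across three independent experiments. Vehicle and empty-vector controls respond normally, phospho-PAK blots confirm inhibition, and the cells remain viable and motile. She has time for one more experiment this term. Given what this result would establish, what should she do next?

Off-target activity is the first alternative to consider, and it is weak here. An ATP-competitive inhibitor, an allosteric inhibitor and a mutant protein are unlikely to share an unrelated target. General sickness is also a poor explanation, since the cells remain viable and motile. The gradient could flatten or PDGF receptors could be downregulated over eight hours, but normally responding controls show that enough signal survives.

What remains is a feature common to all three treatments: each leaves the cell containing PAK that cannot phosphorylate. PAK is also a binding partner for Rac, Cdc42, Nck and the PIX-GIT complex, and autophosphorylation helps loosen its association with Nck and PIX. During hours of PDGF stimulation, inactive PAK could keep arriving at adhesions and the leading edge without leaving normally. It could then hold on to partners and disturb adhesion turnover. Overexpressed kinase-dead PAK1 can cause the same obstruction, and the phospho-PAK blots would look inhibited either way.

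The result would therefore establish that inactivating PAK blocks the persistence response. It would leave open whether cells need PAK to phosphorylate downstream proteins, or could manage without PAK but are obstructed by its inactive form. That distinction matters because a substrate search assumes the former. Phosphoproteomics would return changed sites under either explanation and could not separate them.

Removing the protein can. If depleted cells still respond to the gradient and become insensitive to the inhibitor, the drug phenotype depends on inactive PAK being present. If depletion itself abolishes the response, PAK is needed, and the inhibitor results make a search for substrates well justified.

She should spend the remaining experiment depleting group I PAKs and repeating the assay with and without G5555, alongside non-targeting controls. She should confirm by blot that every expressed isoform is lost, particularly PAK2, since residual protein could mimic dispensability. A true catalytic requirement remains quite plausible, but obstruction is a serious enough risk to test first.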